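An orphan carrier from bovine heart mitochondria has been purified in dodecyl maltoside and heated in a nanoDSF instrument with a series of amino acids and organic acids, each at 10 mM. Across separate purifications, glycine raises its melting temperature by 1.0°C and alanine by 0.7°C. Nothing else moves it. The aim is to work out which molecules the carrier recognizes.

Calling this an amino acid carrier would credit the entire shift to recognition. As a rough accounting, each measurement contains three terms:

ΔTm = Tm(with compound) − Tm(without compound) = S + N + error.

Here S reflects specific binding and N is nonspecific stabilization. For glycine and alanine at 10 mM, N can be about 0.5–1°C, enough to explain both hits.

Averaging replicates shrinks the error but leaves N. Raising the dose can increase both S and N. Similar compounds may have similar N, and inactive compounds do not measure glycine's or alanine's N.

Isolating N therefore requires proteins for which S should be zero, such as the phosphate, dicarboxylate and ADP/ATP carriers. Measure them and the target at 10 and 50 mM in matched buffer, detergent and lipid. At each concentration:

S ≈ ΔTm(target) − typical ΔTm(comparison carriers).

This is approximate, since N has been examined in few carriers and can vary. Trust only an excess well beyond the scatter among carriers and independent preparations, then test transport in liposomes. Without such an excess, widen the screen.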